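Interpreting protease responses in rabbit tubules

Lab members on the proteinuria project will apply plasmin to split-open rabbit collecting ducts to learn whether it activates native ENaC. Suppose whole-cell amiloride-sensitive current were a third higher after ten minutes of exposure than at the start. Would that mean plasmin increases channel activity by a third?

That reading alone could be too high or too low. In mouse distal tubules, responses to 20 µg/ml trypsin usually peak within 3–5 minutes and then wane, and late connecting tubule and initial collecting duct currents rise without enzyme. For rabbit tissue and plasmin, treat both as risks to check.

1. Record several plasmin-treated and mock-treated cells per group for 10–15 minutes, because the mouse timing may not transfer.
2. Wash amiloride out and in throughout, calculating the sensitive current, ΔI, each time. Two isolated measurements can miss a peak.
3. Overlay the time courses to see whether treated cells outpace the mocks.
4. If the response peaks and falls, fix one early time, t, near the peak for all groups, since waiting would lose activation. Calculate R = ΔI(t)/ΔI(−1 min), with plasmin added at zero.
5. If mocks drift, subtract their mean R at the same reading time from each treated R. This removes drift, assuming it adds equally to both.
6. If every group shows a lasting plateau and flat mocks, nothing needs correcting, so report the plateau-to-baseline ratio.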